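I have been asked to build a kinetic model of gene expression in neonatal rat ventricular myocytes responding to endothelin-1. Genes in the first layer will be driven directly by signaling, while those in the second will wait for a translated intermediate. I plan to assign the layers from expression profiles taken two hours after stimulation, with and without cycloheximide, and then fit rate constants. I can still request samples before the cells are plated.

My rate constants will inherit any mistake in the layers. In these myocytes, cycloheximide partly blocks some transcripts at 1 h yet leaves no clear difference at 2 h, so late profiles alone would put them in my direct layer without justification. I will request untreated, endothelin-only, drug-only and combined samples at both times, in three independent replicates. Genes whose induction resists the drug from first rise, with under 20% inhibition throughout, go in layer one. Those inhibited by 20–80% early go in layer two as probable second phase genes.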